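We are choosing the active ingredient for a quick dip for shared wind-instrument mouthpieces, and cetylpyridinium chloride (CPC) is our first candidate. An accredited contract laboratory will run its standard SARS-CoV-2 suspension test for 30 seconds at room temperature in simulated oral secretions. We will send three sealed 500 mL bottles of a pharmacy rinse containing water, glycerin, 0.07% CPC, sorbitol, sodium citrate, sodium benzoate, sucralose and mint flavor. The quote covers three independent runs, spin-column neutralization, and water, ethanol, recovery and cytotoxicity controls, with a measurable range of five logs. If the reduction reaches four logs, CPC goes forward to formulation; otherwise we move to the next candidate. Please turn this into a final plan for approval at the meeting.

CPC disrupts lipid envelopes, so activity against SARS-CoV-2 is plausible, although four logs in 30 seconds is demanding. The assay looks able to show it. Five logs of range covers our threshold, the columns and recovery controls address continued killing and virus loss, and the cytotoxicity control keeps damaged cells from confusing the readout. Simulated secretions may bind some CPC, but a used mouthpiece will carry saliva too, so that is a fair challenge.

What we have not established is that the bottle delivers 0.07% active CPC. The label gives the total, while activity depends on how much of the positively charged surfactant is free to reach the virus. Benzoate and citrate can pair with it, and flavor oils can hold it in mixed micelles. The rinse may well work regardless, but even a modest loss could turn four logs into three. We would then discard CPC because of someone else's recipe, and none of the quoted controls would tell us.

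Could the other ingredients produce a false pass instead? That seems less likely, since there is no alcohol or second detergent, and glycerin and sweeteners should do little in half a minute. Either way, our decision concerns the ingredient, and we have no need to keep these additives in a dip. Testing CPC alone removes the ambiguity, and substituting it should leave the quote about the same.

The plan for approval is to replace the rinse with three 500 mL bottles of 0.07% pharmaceutical-grade CPC in purified water, each prepared separately with 0.35 g. The laboratory will perform its three runs for 30 seconds at room temperature in simulated oral secretions, with neutralization and controls as quoted. If the reduction reaches four logs, CPC goes forward to formulation, and otherwise we move to the next candidate.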